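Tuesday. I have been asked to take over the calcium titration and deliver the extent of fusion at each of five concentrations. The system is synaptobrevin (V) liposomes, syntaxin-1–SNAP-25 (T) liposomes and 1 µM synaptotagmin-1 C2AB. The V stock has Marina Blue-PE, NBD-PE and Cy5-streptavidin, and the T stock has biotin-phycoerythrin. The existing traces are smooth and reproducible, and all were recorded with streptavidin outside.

Every trace I inherited has the probes on the same sides. With C2AB, that arrangement can give much larger lipid and content signals than the reverse, and reproducibility tells me nothing about it. Perhaps the T SNAREs pull anionic dyes from V membranes, or a few V liposomes fuse repeatedly and skew the content probe ratio. Neither idea is proven.

I therefore need four fresh batches. Dye-labeled V with Cy5-streptavidin will meet phycoerythrin T, and dye-labeled T with Cy5-streptavidin will meet phycoerythrin V. I will use 1:600 protein:lipid, 0.25 mM lipid per population and 4 µM of each content probe at loading. First I must confirm matching sizes, lipid concentrations, protein incorporation and spectra with and without detergent, or I could mistake a bad batch for asymmetry.

Both pairs go through all five calcium concentrations, with independent preparations, and I will plot them separately. Where they agree, I can calibrate and estimate fusion. Where they separate beyond preparation scatter, I will report signals only. I will not average them or assume the smaller one is right.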